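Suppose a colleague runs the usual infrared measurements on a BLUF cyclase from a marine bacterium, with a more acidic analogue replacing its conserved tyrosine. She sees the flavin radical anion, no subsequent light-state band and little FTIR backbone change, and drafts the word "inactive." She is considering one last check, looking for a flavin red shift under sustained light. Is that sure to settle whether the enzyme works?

No. Even a small shift is a useful hint, but support for it is thin and may not extend to her protein. Her draft is also premature. In vitro, an OaPAC cyclase variant with such infrared spectra reaches near-wild-type efficiency in steady light, so she risks dismissing a working enzyme.

She should measure turnover at saturating ATP in darkness and continuous blue light, including wild type and an enzyme-free control. She should keep "inactive," with the conditions and detection limit, only if her variant matches that control while wild type responds.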